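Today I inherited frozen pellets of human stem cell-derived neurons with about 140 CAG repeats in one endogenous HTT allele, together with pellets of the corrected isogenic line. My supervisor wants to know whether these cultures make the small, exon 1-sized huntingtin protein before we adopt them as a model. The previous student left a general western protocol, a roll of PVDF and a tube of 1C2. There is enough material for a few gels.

With no overexpression, any fragment will be scarce, and the supplies I inherited could give me a false negative. In knock-in mouse brain, 1C2 can overlook this species even with 140 glutamines to bind, and PVDF may not retain it. I will order mEM48 and nitrocellulose.

First I will verify that the epitope following the proline-rich region is intact. Then I will sonicate pellets in RIPA with protease inhibitors and run uncleared lysate on 4-20% Tris-glycine. The stacking region gets transferred as well, so mEM48 can show aggregates alongside soluble protein. My titration will begin at 1:50.

I need to borrow exon 1 transgenic mouse lysate with a comparable repeat. I expect about 50 kDa, but the same fragment can appear around 100 kDa on Tris-acetate, so a ladder alone cannot place it. A credible band will align with that control and be missing from corrected neurons.

The mouse findings are not unanimous and may not extend to cultures. I will spend one gel comparing antibodies and membranes before interpreting any blank.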